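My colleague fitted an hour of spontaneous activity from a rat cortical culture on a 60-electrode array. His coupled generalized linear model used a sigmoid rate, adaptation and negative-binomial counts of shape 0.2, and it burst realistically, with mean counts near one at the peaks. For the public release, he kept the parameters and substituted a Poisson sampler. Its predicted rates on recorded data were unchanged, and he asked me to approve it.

Swapping samplers while preserving the mean is the usual shortcut, but it overlooks that this model feeds on its own counts. One might expect less noise merely to ignite fewer bursts. In fact, the two distributions are almost alike during quiet periods. They diverge within bursts, where a mean of one gives about 70% empty bins under his distribution and 37% under Poisson.

Those zeros appear to be what breaks the self-sustaining activity, since the sigmoid caps the effect of the occasional huge count. I would expect the released version to burst frequently and stay active too long. Very rare bursting is what I would expect after refitting under Poisson, which changes the couplings themselves. His check cannot reveal the problem because recorded spikes supplied the history.

Before approval, he should multiply each mean by an independent Gamma(shape 0.2, scale 5) draw, per electrode and bin, ahead of the Poisson call. This recovers the original model exactly. Support for the predicted lengthening is only qualitative, so he should also run both versions freely and report their durations and intervals.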